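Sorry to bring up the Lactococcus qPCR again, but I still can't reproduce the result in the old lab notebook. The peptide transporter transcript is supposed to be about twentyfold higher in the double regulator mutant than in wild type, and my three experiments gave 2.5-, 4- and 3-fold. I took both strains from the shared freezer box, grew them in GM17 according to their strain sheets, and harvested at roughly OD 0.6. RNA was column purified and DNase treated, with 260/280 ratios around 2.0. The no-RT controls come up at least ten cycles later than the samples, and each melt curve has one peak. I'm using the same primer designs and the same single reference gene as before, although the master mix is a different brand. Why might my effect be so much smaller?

My best bet is that your cultures differ physiologically from the original ones. Three results between 2.5- and 4-fold are consistent, and your controls argue against DNA contamination or nonspecific products. I'd check these in order:

1. The wild type may already be partly derepressed. Lactococcal peptide transporters respond to peptide supply, largely through CodY and branched-chain amino acids, so M17 brand, batch and harvest point can shrink the ratio. Check the notebook's medium against the strain sheets, including any antibiotics or supplements given to only one strain, and sample earlier.
2. The freezer stock may be wrong or mixed. A single mutant or a complemented derivative could give just this partial effect. Streak both strains and PCR across both regulator loci in several colonies. If the mutant's sheet specifies an antibiotic, find out whether it maintains a complementing plasmid, and return to the original stock if in doubt. Such a plasmid can leak uninduced and may be dispensable even if construction required it. If you find one, try curing it, sequence before and after to check for extra mutations, and repeat without antibiotic or inducer.
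3. The reference gene may shift with genotype or growth phase. Compare its raw Cq at equal RNA input, and add two more references, such as tuf and gyrA, checking their stability.
4. The new mix may alter efficiency, though that alone is unlikely to explain a gap of about 2.7 cycles. Run a five-point dilution series for both primer pairs, aiming for 90 to 110%, and adjust annealing if needed.

Start by comparing your raw Cq values with the notebook's, allowing for different thresholds, and redo its calculation. Relatively more transcript in your wild type points toward culture conditions, while less in your mutant points toward the strain. Any surviving old cDNA is especially useful, because getting twentyfold from it with your mix clears the qPCR step.

Then grow three verified colonies per strain in one medium batch, dilute overnights at least 1:100, and harvest rapidly at OD 0.2, 0.4 and 0.6. If the difference stays near threefold with stable references, report that. The old figure may be the outlier.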